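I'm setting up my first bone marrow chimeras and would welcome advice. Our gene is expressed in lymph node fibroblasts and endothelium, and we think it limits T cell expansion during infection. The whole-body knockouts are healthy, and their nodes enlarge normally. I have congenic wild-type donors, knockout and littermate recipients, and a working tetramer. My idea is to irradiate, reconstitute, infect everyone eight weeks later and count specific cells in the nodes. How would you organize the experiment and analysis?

Leave some mice of every type uninfected, because you must show that each kind of chimera can swell its nodes. Swelling reflects the trapping of circulating lymphocytes, your precursors among them. In iNOS-deficient hosts, trapping can fail after irradiation despite being normal in intact knockouts. The resulting shortage of specific cells can reverse the gene's apparent effect. Support for this is limited and it may not extend to your gene, but your healthy knockouts cannot exclude it.

First, run unirradiated knockouts and littermates beside your two chimera groups, with infected and uninfected arms throughout. If possible, put knockout marrow into both hosts as well. The knockout-into-knockout group tells you whether transplantation itself changes the phenotype.

Second, pilot the time course. Take nodes before effectors emigrate, then look in blood and spleen a few days later, when a difference may have moved there.

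Third, always dissect the same nodes. Count all cells and bystander lymphocytes, and record tetramer-positive cells as both number and frequency.

Fourth, before looking at the tetramer comparison, divide each group's infected geometric mean cellularity by its own uninfected value. Do likewise for bystanders. Model log counts with group, infection and their interaction, and inspect the interaction's confidence intervals. A ratio around one where controls swell means trapping has failed.

Finally, interpret expansion only where trapping is comparable. If knockout hosts and intact knockouts show a similar increase, you have support for suppression by radioresistant cells, which include certain leukocytes. Keep that comparison even when swelling looks fine, since chimeras can differ in other ways.

Should trapping fail, call the stromal contribution unresolved, whether counts are low or equal. Converting to frequencies won't make priming comparable. Your options would be deleting the gene conditionally in stroma without irradiation, or coculturing stroma of each genotype with set numbers of T cells and dendritic cells, accepting that culture can inflate suppression.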